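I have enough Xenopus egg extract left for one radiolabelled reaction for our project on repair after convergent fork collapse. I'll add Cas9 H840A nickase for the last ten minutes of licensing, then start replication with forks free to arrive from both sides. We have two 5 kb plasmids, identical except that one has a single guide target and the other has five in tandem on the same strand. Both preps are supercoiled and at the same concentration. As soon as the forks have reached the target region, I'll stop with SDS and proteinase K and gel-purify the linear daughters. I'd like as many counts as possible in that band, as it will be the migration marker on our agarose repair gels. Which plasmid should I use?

A nick in one parental strand should give one linear daughter once forks have arrived from both sides, while the intact strand gives a circular daughter. Five nicks on the same strand still give only one linear molecule, so any gain must come from the fraction of plasmids that collapse.

The licensing extract also contains ligase and repair enzymes. H840A cuts the displaced strand, and the nick should resist sealing while Cas9 holds the R-loop open. However, a site that is missed during those ten minutes, or vacated and sealed, lets a single-target plasmid put all its counts into circles. With five targets, every site has to fail for that to happen.

Bound Cas9 is also an obstacle, which worries me with such an early stop. Could an array leave the daughters joined by unreplicated DNA? Following the nicked strand, each fork only needs to reach the first nick on its own side to release that end of the linear daughter. The middle of the array can stay with the circle, so neither fork has to cross all five complexes.

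SDS and proteinase K remove Cas9 as well as stopping synthesis, freeing any ends held by protein alone. They should not linearize unreplicated plasmids, because the opposite strand remains continuous. Nicking also relaxes supercoils, but the extract's topoisomerases do that to both plasmids anyway. Five sites consume more nickase, which should be unimportant at the usual excess.

The remaining cost is length. Collapse at the outermost nicks could shorten the daughter by roughly one or two hundred base pairs for a compact array. That is a few percent of 5 kb, so I expect a slight shift or broadening, tolerable for an ordinary agarose marker.

I would use the five-target plasmid, keeping nickase in excess over total sites and cutting the gel slice wide enough to include the band's lower edge. I am fairly confident it will give more counts, although the advantage will be small if single-site nicking is already nearly complete.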